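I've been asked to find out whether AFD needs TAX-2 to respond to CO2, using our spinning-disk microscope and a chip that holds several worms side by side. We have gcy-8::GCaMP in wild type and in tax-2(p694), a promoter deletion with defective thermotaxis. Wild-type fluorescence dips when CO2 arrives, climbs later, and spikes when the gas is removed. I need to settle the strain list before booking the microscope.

Bad thermotaxis doesn't tell me that p694 is null in AFD, so I'll also cross the sensor into the null, tax-2(ot25). The late rise is enhanced in p694 but absent in ot25, so p694 alone would have me calling it TAX-2-independent. Neither allele erases the whole response. I'll therefore calculate ΔF/F0 separately for each phase, referencing the dip and rise to pre-pulse fluorescence and the spike to fluorescence just before removal. Because gcy-8 is weaker in the null, I'll keep and genotype dim progeny, lengthen exposures, and image wild type at matching settings.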